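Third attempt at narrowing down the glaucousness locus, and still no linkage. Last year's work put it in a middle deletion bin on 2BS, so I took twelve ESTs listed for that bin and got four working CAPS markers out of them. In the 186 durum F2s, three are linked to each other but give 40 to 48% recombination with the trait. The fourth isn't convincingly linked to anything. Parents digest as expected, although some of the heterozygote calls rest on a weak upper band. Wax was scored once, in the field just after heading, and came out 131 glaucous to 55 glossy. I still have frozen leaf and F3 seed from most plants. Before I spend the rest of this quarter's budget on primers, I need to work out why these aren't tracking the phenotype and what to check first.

My best bet is that you are targeting the wrong bin. The known wax loci on 2BS, W1 and the dominant inhibitor Iw1, lie near the tip, where recombination is high enough to leave mid-arm markers barely linked. Your 131:55 fits 3:1 with glaucous dominant (chi-square about 2.1), which favours W1.

Before ordering primers, I would check these in order:

- Revisit last year's bin assignment. Terminal deletions should remove everything beyond the breakpoint, so a middle bin is justified only if a line lacking just the tip stayed glaucous. If that line was glossy or untested, go distal. If it was glaucous, verify its identity and check that any less deleted lines are glaucous too, since a line occasionally retains a hidden distal fragment.
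- Confirm that the polymorphisms are on 2B. EST primers often amplify both homoeologues, so your three linked markers could be mapping 2A. Digest products from the group 2 nulli-tetrasomics or Langdon substitution lines, and BLAST against Svevo to compare the restriction sites. Redesign with B-specific primers if needed.
- Test each marker for 1:2:1. Weak upper bands may be incomplete digestion or an uncut homoeologue, inflating the heterozygote class and perhaps explaining the fourth marker. Redigest a dozen doubtful samples with more enzyme and less product, alongside both parents and a 1:1 mix.
- Verify the phenotype, since wax can be late or rubbed off. Sow 16 to 20 F3 seeds each from the available glossy plants and about 20 glaucous ones, and score sheaths at booting and flowering. Glossy families should breed true.

The quickest check costs nothing: tabulate your existing genotypes for just the 55 glossy plants. A linked marker will show a clear excess of glossy-parent homozygotes. A clean 1:2:1 points to the wrong location, while excess heterozygotes suggest miscalling.

Then buy only four to six published distal 2BS SSR or KASP markers, and screen the parents and glossy plants using your frozen leaf. If those are also unlinked, put the remaining money into SNP array genotyping of the parents and F3-verified bulks to search the whole genome.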